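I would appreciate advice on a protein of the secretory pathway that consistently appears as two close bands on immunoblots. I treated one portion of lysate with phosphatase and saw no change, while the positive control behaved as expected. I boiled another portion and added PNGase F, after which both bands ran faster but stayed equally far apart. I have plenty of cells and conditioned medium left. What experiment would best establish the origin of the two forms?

Your two enzymes were never in the same tube, so the phosphatase has only encountered glycosylated protein. That leaves phosphorylation open, because a doublet can persist through both single digests and disappear in the combined one. The sugars might obscure a small shift, or the phosphate might become accessible only after deglycosylation or boiling. Your positive control addresses neither explanation.

Make fresh lysate containing protease inhibitors but no phosphatase inhibitors. Set up four equal portions to receive no enzyme, phosphatase, PNGase F, or the two in succession. If the protein is secreted, make a matching set from medium.

Denature every portion the same way, including the one getting only phosphatase. Add nonionic detergent to counter the SDS, carry out the PNGase F incubation, and follow with phosphatase and its cofactors. Wherever an enzyme is omitted, supply its buffer and incubate anyway. Run everything together on a gel suited to the smaller, deglycosylated species.

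Look first at whether the spacing in the PNGase F lane vanishes in the double digest. If so, phosphorylation is the likely cause, as it would be if phosphatase alone now merged the bands. A pair merged by PNGase F alone reflects N-glycans. A pair that outlasts both completed reactions makes proteolysis, O-glycosylation or another translation start more plausible, without eliminating resistant phosphate. Assess each pair you see on its own.

Before trusting a collapse, verify that the remaining band contains approximately the sum of the two signals, since selective degradation can look similar. Inactivated phosphatase should leave the doublet intact. Site mutants, mass spectrometry or Phos-tag analysis after deglycosylation can then confirm the assignment.

This behavior is thinly documented, so your protein may or may not show it. For now, report only that phosphatase did not alter the glycosylated protein's mobility and that the contribution of phosphorylation is unresolved.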